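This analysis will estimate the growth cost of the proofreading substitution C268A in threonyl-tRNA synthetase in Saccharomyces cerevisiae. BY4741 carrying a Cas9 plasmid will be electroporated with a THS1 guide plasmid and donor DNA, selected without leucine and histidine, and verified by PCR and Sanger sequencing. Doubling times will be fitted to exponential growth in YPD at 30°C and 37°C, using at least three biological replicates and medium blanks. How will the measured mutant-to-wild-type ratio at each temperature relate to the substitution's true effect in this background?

Each doubling time will come from the slope of log-transformed, blank-subtracted optical density over the range where that plot is straight. Differences in inoculum or lag mostly shift the curve along the time axis, so they have little effect on the slope. Dividing mutant by wild-type doubling time at the same temperature then accounts for the ordinary effects of medium and heat.

The edit is made at the native locus in a haploid, so all the cytoplasmic threonyl-tRNA synthetase will carry C268A and be expressed from its usual promoter. No wild-type copy remains to mask a defect.

Could the editing procedure impose a cost of its own? Off-target cutting is unlikely with a unique guide in a 12-megabase genome, and a chance mutation would have to alter growth appreciably to matter. Leftover plasmids are a more plausible influence, but their markers are unnecessary in YPD, and a properly designed edit prevents further cutting. Their burden would typically be modest, roughly a few percent, and would matter mainly for a similarly small difference between strains. Choosing colonies that again require leucine and histidine during routine restreaking removes it altogether.

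A ratio of 1.20 will therefore mean a 20% longer doubling time, equivalent to a growth rate about 17% lower. A ratio indistinguishable from 1 will mean that any cost is below the assay's resolution, roughly 5% with three consistent replicates. A reliably higher ratio at 37°C than at 30°C will mean that heat increases the cost, as might be expected if serine misincorporation adds to protein-folding stress.

At each temperature, the measured ratio should be a fair estimate, within that resolution, of the true growth effect of C268A in BY4741 in YPD.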